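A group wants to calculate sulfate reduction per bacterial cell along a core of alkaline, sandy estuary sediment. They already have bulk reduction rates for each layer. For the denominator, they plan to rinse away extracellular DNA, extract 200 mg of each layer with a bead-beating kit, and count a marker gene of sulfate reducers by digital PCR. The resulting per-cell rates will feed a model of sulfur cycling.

Lysing whole sediment includes every cell but assumes the grains cost nothing. Any DNA they cause to be lost inflates the per-cell rate.

Let N be the intracellular copies present, s their recovery with solids, c their recovery without, and f the fraction of cells washed free. Whole sediment yields Ns, and separated cells yield Nfc. Separation therefore wins when **f > s/c**. If grains cut recovery tenfold, detaching just over a tenth suffices. Sediment can meet this condition at normal loads, whereas soil may not.

To obtain Nfc, gently mix 200 mg with 800 µL of 0.12 M sodium phosphate (pH 8) and 50 mg of acid-washed polyvinylpolypyrrolidone. Clear at 500×g for 10 minutes, rewash twice with 400 µL, and pellet the pooled supernatants at 10,000×g for 30 minutes, always at 4 °C. Bead-beat that pellet alone.

Because outcomes conflict across laboratories, test the inequality. Spike replicates with about 10^7 gram-positive and 10^7 gram-negative cells, then compare copies recovered per copy added, with and without solids returned. Spikes probably overstate f, so confirm with native 16S yields before calculating rates.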